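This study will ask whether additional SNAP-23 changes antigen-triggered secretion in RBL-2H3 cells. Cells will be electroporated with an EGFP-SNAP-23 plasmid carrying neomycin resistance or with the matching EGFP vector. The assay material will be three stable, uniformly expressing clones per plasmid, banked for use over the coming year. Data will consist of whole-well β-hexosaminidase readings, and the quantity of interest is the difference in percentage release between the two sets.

Whole-well secretion assays can miss an effect when they are run shortly after electroporation, while only about half the cells express the construct. One day of G418 is the default in that setting. Here the assayed cells will be stable clones that express throughout, so that concern does not apply. A single day would not select for integration, and the study will use conventional prolonged selection.

1. A kill curve on parental cells will identify the lowest G418 concentration that eliminates them within about one to two weeks.
2. After recovery from electroporation, both cultures will be kept at that concentration, with regular medium changes, until mock-transfected cells are dead and resistant colonies have grown.
3. Clones will be isolated by limiting dilution. They will be accepted on uniform fluorescence and an immunoblot showing the expected protein, before any secretion data are seen, and then frozen at low passage.
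4. For each assay, clones of similar passage will be plated at equal viable density and sensitised with IgE. Each will have antigen wells, buffer wells and detergent-lysed wells.
5. After blank subtraction, secretion will be calculated as the antigen reading minus the buffer reading, divided by the lysed reading and multiplied by 100.
6. Technical wells will be averaged, and every clone will be assayed on at least three days. A mixed model will treat plasmid as a fixed effect, with clone and day as random effects.

Clones can differ in secretion regardless of their insert, so each clone's mean will be displayed beside the overall difference and its confidence interval. Expression will be rechecked after thawing.

The study will proceed with ordinary stable-line selection and compare the two sets of clones directly, with no added enrichment step before the assay.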